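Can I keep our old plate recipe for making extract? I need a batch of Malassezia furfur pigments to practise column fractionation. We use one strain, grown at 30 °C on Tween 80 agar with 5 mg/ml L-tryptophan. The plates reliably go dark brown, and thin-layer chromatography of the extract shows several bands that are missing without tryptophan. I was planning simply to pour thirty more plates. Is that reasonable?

Yes, go ahead and pour them. Tween 80 agar remains a usable medium for preparing these metabolites, and 5 mg/ml tryptophan is a suitable concentration for that purpose.

The time to distrust this agar is when you are comparing isolates at around 0.5 mg/ml or below. There, a strain with plenty of capacity can stay pale, since carbon and inorganic sulfur supply influence pigmentation along with nitrogen. Someone doing that would want peptone-free mDixon or a sulfate-containing glucose medium, plus a retest of pale strains on the other base.

You are harvesting from a single strain that already browns well, at ten times that dose. You have no pale result to interpret and no ranking to get wrong, so a second medium would add work without helping you.

Keep your usual incubation and extraction. Carry an uninoculated plate and a tryptophan-free culture through the procedure, so you can recognise Tween and other background material in your fractions. Check the new extract against the previous one by thin-layer chromatography before loading the column.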